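A hasty reader would decide that the enzyme LKB1 controls gene expression without catalysis, since its "kinase-dead" K78I mutant restores expression while failing to slow tumour growth. But a truly inactive mutant does not restore it. K78I probably keeps enough activity for the easier task. In general, losing one function does not prove that nothing remains to support another.

**Exercise.**

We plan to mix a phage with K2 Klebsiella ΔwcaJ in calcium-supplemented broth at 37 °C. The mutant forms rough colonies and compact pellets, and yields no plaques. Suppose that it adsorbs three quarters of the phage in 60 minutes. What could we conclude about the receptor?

**Solution.** Lost sliminess and plaques correspond to lost growth control, and attachment may be the easier task. Announcing a noncapsular receptor could therefore repeat the LKB1 error.

The receptor remains undecided. Even rough ΔwcaJ cells can hold polysaccharide running above 250 kDa, which probably explains such binding, while other rough mutants adsorb under a tenth. This isn't seen consistently across laboratories, so look for it directly.

Compare wild type and at least two capsule mutants on an alcian blue gel, loading extracts from equal cell numbers. Measure the mutants' adsorption at 10 and 60 minutes, and see whether it rises only where large polymer survives. Until then, report that residual capsular material has not been excluded.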